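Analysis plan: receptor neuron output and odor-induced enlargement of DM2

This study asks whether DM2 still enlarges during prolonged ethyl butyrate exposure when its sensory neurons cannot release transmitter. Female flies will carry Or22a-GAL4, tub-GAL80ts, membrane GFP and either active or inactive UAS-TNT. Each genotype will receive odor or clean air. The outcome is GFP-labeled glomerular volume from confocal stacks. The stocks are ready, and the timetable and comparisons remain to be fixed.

These volumes arise from outlining fluorescent axon terminals, so they reflect axon health as well as growth. Warming releases GAL4 from GAL80ts and starts TNT expression, which blocks release but can also injure axons, especially in young adults and at high levels. A week or more at 30°C could thus shrink the outline or conceal enlargement. Inactive TNT produces neither silencing nor injury and cannot tell them apart. Our priority is the lowest effective dose.

1. We will rear all flies at 17°C and keep them there for eight days after eclosion. At that age they tolerate the toxin better and remain capable of odor-induced growth.
2. Both genotypes will then spend four days at 27.5°C, receiving odor or air during that time, with dissection on day 12. Any extension will need separate validation.
3. Before the main experiment, we will pilot this schedule alongside a few neighboring ages, temperatures and durations. A blinded observer will score beading, fragmentation and axon loss before any volume is measured. Damage will prompt a later, cooler or shorter induction.
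4. We will check the block by imaging odor responses in DM2 projection neurons, and adopt the mildest condition that stops transmission.
5. To assess the odor effect, we will divide each fly's volume by the median of air-exposed flies of its own genotype, then compare growth between genotypes.
6. To assess silencing alone, we will compare raw volumes between the two air groups, because normalization removes baseline differences.

The starting values derive from practical observations in one neuron class and do not guarantee undamaged axons. Our conclusions will not cover plasticity restricted to the first days of adult life. Because TNT can also block neuropeptide release, we will not assign any effect to acetylcholine alone.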